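Thermal shift screening is meant to identify a protein's ligand by the rise in melting temperature that binding produces. Yet a solute binding protein may show no rise with its true ligand, probably because it already holds some from the host that made it. Repeated dialysis can uncover the response.

Screens for bacterial genes needed under manganese scarcity have a related weakness. If iron is restored to the medium, a sensitive mutant can grow normally, possibly because many enzymes accept either metal. In both cases, the supposedly deprived sample has the factor or a substitute, so supplying it achieves little.

**Worked case**

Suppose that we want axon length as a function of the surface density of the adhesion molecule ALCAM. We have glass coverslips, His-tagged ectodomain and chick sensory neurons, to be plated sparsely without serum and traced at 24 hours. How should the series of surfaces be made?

Here too, the zero dose may have its own supply. ALCAM corresponds to manganese, and proteins that the cells apparently shed onto glass correspond to iron. These could support enough growth to flatten the curve and make ALCAM seem inactive. Reports vary between laboratories, so include bare glass to find out.

Unlike a host's ligand, shed protein could be replaced after cleaning, so it must be kept from sticking. Obtain gold-dot arrays spaced at 30, 55, 70, 85 and 140 nm, and passivate the intervening glass with polyethylene glycol (PEG). Fit the dots with nickel-NTA linkers, then bind ALCAM through a membrane-proximal tag, at 1 µg/mL overnight at 4°C. Accept the series only if PEG-only glass binds essentially no cells.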